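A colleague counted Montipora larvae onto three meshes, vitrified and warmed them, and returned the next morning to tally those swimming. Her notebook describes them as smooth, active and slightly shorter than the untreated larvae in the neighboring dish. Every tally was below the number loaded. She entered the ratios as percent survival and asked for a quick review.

The shorter bodies matter, because 70% of normal length means about a third of normal volume. Vitrified larvae can apparently split into smooth, active pieces, and deaths can keep the total below the load. The evidence is still slim, so she should check directly. She should count only normally shaped forward swimmers, then measure about 100 alongside 100 untreated larvae, using V = (4/3)π × (half-length)² × (half-width). If their median volume is clearly lower, she should report the volume ratio and present her percentages as upper bounds on whole-larva survival.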